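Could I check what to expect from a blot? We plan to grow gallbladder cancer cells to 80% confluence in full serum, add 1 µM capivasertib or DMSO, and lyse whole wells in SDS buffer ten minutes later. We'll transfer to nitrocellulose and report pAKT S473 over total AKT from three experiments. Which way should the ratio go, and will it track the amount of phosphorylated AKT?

Your standard is also the drug's target, so I'd ask whether it could shrink and push the ratio up. That happens in bacterial reporter assays when an induced regulator represses the promoter used for calibration. It can happen to total AKT after a day of high-dose capivasertib, which is why those experiments are judged by downstream phosphorylation against independent loading controls.

Losing protein takes time, however. AKT turns over across many hours, so ten minutes leaves its abundance essentially unchanged, although phosphates can come and go within that window.

The ratio will probably rise, since drug-bound AKT usually accumulates phosphate despite being inactive. A change will reflect phosphorylation, so go ahead and divide by total AKT.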